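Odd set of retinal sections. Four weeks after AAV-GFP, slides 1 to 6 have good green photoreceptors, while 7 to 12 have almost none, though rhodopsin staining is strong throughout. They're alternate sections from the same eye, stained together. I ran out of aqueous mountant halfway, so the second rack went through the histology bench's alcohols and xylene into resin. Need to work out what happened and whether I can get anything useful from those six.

The alcohols and xylene almost certainly quenched the GFP. Its fluorescence depends on a folded, hydrated protein, whereas the dyes on most secondary antibodies tolerate solvents, which explains the strong rhodopsin. Slides 1 to 6 show that the transduction worked.

The GFP protein should still be there, so you have a good chance of detecting it with an antibody. Image the rhodopsin first, then try this on one slide:

1. Soak in xylene until the coverslip slides off, which can take hours to days. Don't prise it. Clear the remaining resin in two fresh changes.
2. Rehydrate through 100%, 95%, 70% and 50% ethanol, about 3 minutes each, into PBS.
3. Block for an hour in 5% normal serum with 0.1% Triton.
4. Apply a polyclonal anti-GFP, typically 1:500 overnight at 4°C, from a different host than your rhodopsin antibody.
5. Use a far-red secondary if that channel is free, to avoid outer segment autofluorescence, and mount in aqueous medium.

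Keep one section without anti-GFP to judge background. If the signal is weak, try citrate retrieval at pH 6, though heat can lift sections and you may need to restain rhodopsin.

Rescued slides can show which cells were transduced and over what area, but their intensity isn't comparable with native GFP. If rescue fails, they remain useful for rhodopsin and layer thickness, and slides 1 to 6 sample the same region.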